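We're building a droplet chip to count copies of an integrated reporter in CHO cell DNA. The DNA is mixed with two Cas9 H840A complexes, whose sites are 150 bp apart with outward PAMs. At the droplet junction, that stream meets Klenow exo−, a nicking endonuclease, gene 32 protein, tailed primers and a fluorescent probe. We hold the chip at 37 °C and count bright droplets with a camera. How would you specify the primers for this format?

The customary choice is to complement each exposed flap, add a few bases and check the total Tm, but that counts pairing which is unavailable at the second priming step. Cas9 travels into the droplets on the DNA and apparently blocks polymerase arriving from the other site. The resulting strand lacks the far flap sequence, so the next primer must hold on by its 3′ overhang while gene 32 protein destabilizes the duplex. Occupied droplets could remain dark and be counted as empty.

After each nicking-site tail, place about 16 flap-complementary bases, ending at the protospacer base farthest from the PAM. Their Tm hardly matters. Then keep following that strand toward the other site. Paste only this continuation into a nearest-neighbor calculator, and lengthen it until the result passes 50 °C, generally at 15–25 bases.

Aim your probe at the amplicon's middle so that primer dimers are not counted, and run a chip without Cas9. The threshold is a working rule, so check it in droplets by trying several overhang lengths against a known DNA input.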